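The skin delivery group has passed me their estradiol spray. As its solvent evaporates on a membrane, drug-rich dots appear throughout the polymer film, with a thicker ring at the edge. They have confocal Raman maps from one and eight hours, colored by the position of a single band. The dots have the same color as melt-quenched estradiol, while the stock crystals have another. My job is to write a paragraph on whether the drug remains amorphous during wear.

What could these colors exclude? They count against the stock crystal form, but a different lattice might put that band exactly where the glass does. The dots could also have crystallized and remained dots. I cannot write the paragraph until something sensitive to order has looked at them.

Estradiol is a single enantiomer, so its crystals are noncentrosymmetric and can generate second harmonic light, whereas the glass gives no bulk signal. I will spray several fresh films and image the dots, intervening film and edge ring in place, from the wet stage through eight hours. Any glow must be a narrow line at half the excitation wavelength, or it may be fluorescence. Raman overlays will tell me whether it comes from drug. I will turn the polarization before trusting darkness. If that microscope is unavailable, I will use crossed polarizers with a drug-free film on the membrane as a blank.

I also want the spectra behind the maps, with polymer subtracted and the C–H region retained. Unexpected shoulders will prompt diffraction.

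My paragraph will claim amorphous drug only for regions and times with no detected order and glass-like bands throughout.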